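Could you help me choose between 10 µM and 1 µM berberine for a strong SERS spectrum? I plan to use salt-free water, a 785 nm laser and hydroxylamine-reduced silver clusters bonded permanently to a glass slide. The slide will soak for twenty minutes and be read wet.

Fluorescence is the usual fear with berberine, but 785 nm lies far from its absorption.

Choosing the larger dose does resemble a known trap, in which an ingredient builds a structure and an excess builds it badly. Surplus 1,3-diaminopropane linker, for instance, makes certain polymer networks soften at lower temperatures, probably by forming rings instead of bridges. Likewise, when berberine alone aggregates this silver in suspension, the signal peaks near 1 µM and is several times weaker at 10 µM.

That requires particles free to assemble differently at different doses. Yours are bonded to glass, so the clusters are settled before any berberine arrives. More analyte should simply occupy more of their surface until it fills. Use 10 µM, soak for your twenty minutes, and record the spectrum as planned.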